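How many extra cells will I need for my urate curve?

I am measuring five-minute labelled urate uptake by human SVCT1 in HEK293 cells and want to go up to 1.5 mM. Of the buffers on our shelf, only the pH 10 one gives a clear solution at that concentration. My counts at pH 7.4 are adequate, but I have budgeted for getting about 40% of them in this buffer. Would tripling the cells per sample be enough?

You probably need no extra cells. Expect roughly 100% of your neutral uptake over five minutes. Although about half the urate becomes dianion at pH 10, discounting for that or for cell stress underestimates SVCT1 activity.

The supporting evidence is thin, so first compare mock-subtracted uptake of 10 µM urate at both pH values, with sodium matched and 20 mM CAPS in the alkaline buffer. If the ratio is near one and the cells remain intact, run your entire curve at pH 10 and state that pH alongside the constants.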